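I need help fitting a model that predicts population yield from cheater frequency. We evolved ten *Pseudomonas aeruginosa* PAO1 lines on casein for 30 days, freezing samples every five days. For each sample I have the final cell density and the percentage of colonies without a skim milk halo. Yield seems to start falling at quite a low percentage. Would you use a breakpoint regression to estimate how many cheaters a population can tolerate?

Your percentages come from whether colonies release enough LasB to clear milk. Casein growth also requires a secreted aminopeptidase, and rpoS mutants exploit that enzyme while making normal halos. They can account for a quarter of a population, so your breakpoint could be much too low. Their share varies among samples, which rules out a fixed correction.

Recount before fitting. Score fresh colonies on milk and on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the sole nitrogen source. Read NAG after 24 hours at 37°C against wild-type, lasR and rpoS controls, calling marginal growth negative. Also score 48-hour growth on M9 with 0.1% adenosine as sole carbon.

Add halo-positive, NAG-negative colonies to those failing both milk and adenosine. Keep colonies failing only adenosine separate.

Support for this proxy is narrow, so verify each class, including presumed cooperators. True cheaters struggle alone on casein but beat a cooperator from a 1:99 start. Match that competitor for psdR, which affects peptide uptake. Then fit yield against the corrected total, accounting for repeated sampling of lines.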